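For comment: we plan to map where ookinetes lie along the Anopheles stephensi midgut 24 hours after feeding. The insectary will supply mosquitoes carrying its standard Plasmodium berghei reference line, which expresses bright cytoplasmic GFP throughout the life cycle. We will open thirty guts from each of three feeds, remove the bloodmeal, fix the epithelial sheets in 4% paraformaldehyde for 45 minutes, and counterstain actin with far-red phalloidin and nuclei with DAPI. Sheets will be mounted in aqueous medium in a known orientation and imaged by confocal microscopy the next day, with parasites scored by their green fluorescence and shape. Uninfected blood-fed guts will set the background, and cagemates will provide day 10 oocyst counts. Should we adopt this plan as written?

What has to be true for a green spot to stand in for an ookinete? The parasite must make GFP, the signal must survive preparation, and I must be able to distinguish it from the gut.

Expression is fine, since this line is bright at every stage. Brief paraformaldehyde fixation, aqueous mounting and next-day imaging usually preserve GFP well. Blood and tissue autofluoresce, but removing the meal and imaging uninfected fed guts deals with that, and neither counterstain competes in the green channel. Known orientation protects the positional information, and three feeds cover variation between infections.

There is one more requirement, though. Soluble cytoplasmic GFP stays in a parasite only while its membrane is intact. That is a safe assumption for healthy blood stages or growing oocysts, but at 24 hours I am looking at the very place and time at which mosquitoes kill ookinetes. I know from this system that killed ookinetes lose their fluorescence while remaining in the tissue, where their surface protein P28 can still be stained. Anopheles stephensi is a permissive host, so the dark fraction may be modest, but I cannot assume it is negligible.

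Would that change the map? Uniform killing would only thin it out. Uneven killing would matter if I wanted to reconstruct every invasion attempt or measure the mosquito's defenses. Our stated aim, though, is to map where ookinetes lie at 24 hours, and the intact parasites present at that moment are a meaningful population to map. Nothing in the plan claims to count those already destroyed, and nothing suggests regional killing strong enough to dominate the pattern in this permissive host. Describing the result as a map of GFP-positive ookinetes states its scope accurately.

Could the preparation hide the intact ones? Fixation crosslinks their cytoplasmic protein in place, and the signal comes from the parasite's own bright GFP. Detection therefore does not depend on an antibody entering the tissue or recognizing an epitope after aldehyde treatment. Adding an immunostain would bring in those dependencies, along with more washes of fragile sheets, to answer a question we are not asking.

The remaining pieces are already there. Phalloidin and DAPI place each parasite within the epithelium, thirty guts per feed allow for variation among mosquitoes, and the day 10 counts confirm that each feed produced an infection. I expect this to give the map we want, and I would adopt the plan as written.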